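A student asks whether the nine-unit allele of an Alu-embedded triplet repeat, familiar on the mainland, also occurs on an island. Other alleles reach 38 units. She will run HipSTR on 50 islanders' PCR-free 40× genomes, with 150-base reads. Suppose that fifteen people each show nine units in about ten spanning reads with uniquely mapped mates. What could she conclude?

PCR stutter is the familiar source of false alleles, but these libraries are unamplified.

A subtler concern is that alleles of different lengths have unequal chances of being seen. One that nearly fills a read is seldom covered from end to end, which is probably why HipSTR often omits longer alleles in an Alu. Comparing complete genotypes there calls for long-read amplicons from everyone, checked by independent sizing.

That omission may well happen here, and some apparent homozygotes may carry an unseen long allele. To mislead her, however, it would have to bear on her question, which concerns only the presence of a short one. Nine triplets occupy 27 bases, and well-placed reads would show them directly in many people. Overlooking a partner allele cannot undo that evidence. She can use HipSTR as planned and, given this result, conclude that the nine-unit allele occurs on the island.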